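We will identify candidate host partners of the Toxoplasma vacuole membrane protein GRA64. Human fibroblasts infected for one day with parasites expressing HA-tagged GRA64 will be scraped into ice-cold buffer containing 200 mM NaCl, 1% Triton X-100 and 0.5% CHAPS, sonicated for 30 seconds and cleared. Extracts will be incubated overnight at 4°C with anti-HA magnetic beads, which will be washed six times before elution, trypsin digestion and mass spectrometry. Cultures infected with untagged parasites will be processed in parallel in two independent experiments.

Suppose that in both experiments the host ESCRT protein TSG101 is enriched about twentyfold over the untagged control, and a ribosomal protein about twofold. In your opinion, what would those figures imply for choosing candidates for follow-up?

Detergent lysis could let GRA64 bind proteins it never meets in cells, and the untagged control would not reveal this. That concern is greatest for proteins from separate compartments, such as the mitochondrial matrix. TSG101 is cytosolic and the vacuole membrane faces the host cytosol, so an encounter is plausible, and mixing is no reason to demote it in a candidate screen.

Twentyfold enrichment in both experiments is well clear of ordinary background variation. Ribosomal proteins are abundant and stick readily to beads, so twofold is unpersuasive. Prioritise TSG101 as a candidate direct or indirect partner, following up with reciprocal immunoprecipitation and imaging at the vacuole, and set the ribosomal protein aside.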